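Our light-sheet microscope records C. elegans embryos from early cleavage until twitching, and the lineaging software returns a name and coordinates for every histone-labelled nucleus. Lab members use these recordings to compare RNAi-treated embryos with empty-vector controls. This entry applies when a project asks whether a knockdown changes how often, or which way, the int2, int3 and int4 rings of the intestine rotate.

Score rotation from cell boundaries. Even perfectly tracked nuclei can reach dorsal and ventral positions while their cells stay left and right, so the coordinates can make near-total failure appear mild.

1. **Use gut and general membrane reporters in different colours for every treatment.** One outlines the ring cells, and the other shows their surroundings. Reserving them for hits leaves missed knockdowns undiscovered.
2. **Record a volume about every eight minutes, starting before 340 minutes.** The early frames establish which cell began on the right.
3. **Score at roughly 395–440 minutes.** Rotation advances only 0.1–0.2 µm per minute, and later movement spoils the images. Confirm the window in controls on this instrument.
4. **Reslice perpendicular to the gut at each ring.** This exposes both boundaries. The four-cell int1 and the germ-cell-associated int5 make good guides because they barely rotate.
5. **Count the cells in the second ring.** Three or four indicate failed intercalation, which needs its own category.
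6. **Draw the midline through the ventral neurons and the hypodermis separating the dorsal muscle quadrants.** These landmarks hold however the embryo is mounted.
7. **Require both boundaries to have moved the same way, leaving a dorsal and a ventral cell.** This is the deciding test, because unrotated cells can shift one edge or interdigitate. Boundaries near the midlines mean that the ring has not rotated, whatever the coordinates say.
8. **Enter direction separately.** Forward and backward turns end in similar shapes. Normally the right cell passes under the left dorsal muscles and the left cell crosses the ventral neurons, which is clockwise from the anterior.
9. **Include stage-matched controls and an unc-6 or unc-40 mutant.** Some controls will be incomplete, but missing the mutant's nearly universal int3 and int4 failure indicates faulty scoring.

How often nuclei mislead after a given knockdown is unknown, although scoring both labels in the same embryos would tell you. Do not apply these rules to the posterior rings, which turn later and, at least in int7, counterclockwise.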